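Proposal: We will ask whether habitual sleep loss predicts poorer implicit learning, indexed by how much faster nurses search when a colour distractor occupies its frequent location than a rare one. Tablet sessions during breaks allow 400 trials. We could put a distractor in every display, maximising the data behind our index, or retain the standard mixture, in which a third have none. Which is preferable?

Review: This index may vary between people for reasons besides learning, and whoever has more of a contributing trait will outscore an otherwise equal peer. Coarse electrode grids similarly make intricate brain waves seem faster, probably through averaging, even when everyone gets identical equipment.

Here, strongly captured nurses have more to suppress. If short sleepers are more distractible, their inflated scores could mask the impairment you seek.

Retain the mixture. Estimate capture as rare-location minus distractor-absent time, from trials not used for suppression, and report the sleep correlation with and without adjustment for it. Since a few extreme scorers can also prop up reliability, recalculate that and the correlations after removing bivariate outliers from the split-half plot.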